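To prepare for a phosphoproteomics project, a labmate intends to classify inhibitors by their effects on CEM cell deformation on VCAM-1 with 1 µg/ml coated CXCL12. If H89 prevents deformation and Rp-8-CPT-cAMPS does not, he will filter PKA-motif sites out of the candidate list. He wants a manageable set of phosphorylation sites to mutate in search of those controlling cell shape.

CEM deformation involves PKA even though it resists Rp-8-CPT-cAMPS at 1 µg/ml CXCL12. Partial inhibition appears when the coating drops to 0.3 µg/ml, so his filter could remove the very sites he wants. He should plate vehicle-treated and antagonist-treated cells (200 µM, 30 minutes) on 0, 0.3 and 1 µg/ml and score them at five minutes. Since the drug rounds resting cells, each treatment needs its own zero-dose value subtracted. A reduced change counts provided vehicle cells still deform clearly. The PKA-motif sites should stay in.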